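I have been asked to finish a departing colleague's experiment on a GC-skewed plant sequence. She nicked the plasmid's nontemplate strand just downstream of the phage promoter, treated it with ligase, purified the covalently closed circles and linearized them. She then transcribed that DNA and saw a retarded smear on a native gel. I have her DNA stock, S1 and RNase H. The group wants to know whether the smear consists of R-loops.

My first question is what the DNA will do once the RNA is removed. If a hybrid starts at an open nontemplate nick, the displaced strand can peel off and fold up. RNase H can then leave bare template behind, and S1 breaks more molecules than it did before.

That requires a free strand end beside the hybrid. This stock was ligated and selected as closed circles before transcription, so the nick is gone. Any displaced strand will be tethered on either side and should pair with the template again. I can use the conventional test.

I will transcribe a fresh aliquot and divide it between RNase H and a mock incubation. Half of each will then receive S1, and untranscribed DNA will go through the same treatments. If the smear consists of R-loops, S1 should attack it in the mock sample. RNase H should collapse it into the ordinary linear band and return S1 sensitivity to background. If I see that pattern, I will report R-loops.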